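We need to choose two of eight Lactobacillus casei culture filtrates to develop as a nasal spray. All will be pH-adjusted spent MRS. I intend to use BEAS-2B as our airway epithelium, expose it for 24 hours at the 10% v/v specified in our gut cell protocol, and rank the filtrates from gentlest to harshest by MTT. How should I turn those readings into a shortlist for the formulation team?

A ranking at 10% would largely record injury from MRS. Roughly 3% plain broth halves the BEAS-2B signal in a day. H69 cholangiocytes, which may have stronger cellular defences, need ten times more, so another line's dose is no guide.

First apply sterile, pH-matched MRS to BEAS-2B for 24 hours in your assay medium, halving from 40% to under 0.1%. Include untreated cells and cell-free blanks. Your limit is the highest concentration retaining about 90% of the untreated signal.

Next try filtrates and broth in parallel twofold series from 4% to 0.0625%, which I hope will still separate the candidates. Calculate filtrate-to-broth signal ratios only at or below the limit. Above it, you would be comparing two sets of injured cells.

If the spray is meant to deliver vesicles or large molecules, dilute the 10 kDa retentates in RPMI-1640 and titrate again. This lessens toxicity without abolishing it, and sacrifices small molecules.

Hold the shortlist until you can rank all eight at doses where broth is tolerated.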